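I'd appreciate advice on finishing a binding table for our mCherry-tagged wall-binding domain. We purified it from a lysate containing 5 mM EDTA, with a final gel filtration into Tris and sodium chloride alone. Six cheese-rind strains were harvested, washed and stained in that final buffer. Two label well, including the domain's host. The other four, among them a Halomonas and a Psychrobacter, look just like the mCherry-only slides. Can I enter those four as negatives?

Yes, you can. Dark cells become ambiguous when they have been exposed to EDTA, which can strip surface ligands by releasing lipopolysaccharide or disturbing an S-layer. Each species then needs an untreated partner. Your gel filtration removed the EDTA before the protein met any test cells, so that concern does not apply.

Finish as planned. Confirm under phase contrast that the scored cells are whole, and check that probe and control images share exposure settings. Then enter "no detectable surface binding" for the four, giving the strain names and staining conditions.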